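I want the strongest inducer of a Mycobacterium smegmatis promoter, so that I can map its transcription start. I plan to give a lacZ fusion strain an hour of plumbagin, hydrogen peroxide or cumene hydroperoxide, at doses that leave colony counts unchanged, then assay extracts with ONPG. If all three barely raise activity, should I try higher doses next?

Best answer: Most people would suspect killing, but your doses leave colony counts intact.

I'd look instead at the fact that your stimulus can reach the thing that reports it. Whenever a treatment disturbs the making of a signal, the reading can drop while the underlying process speeds up. Soil given sugar can release less carbon dioxide from its own organic matter while releasing more nitrogen, possibly because microbes respire the sugar and keep decomposing.

Your signal needs working β-galactosidase, and oxidants can lower its activity, probably by damaging the enzyme or hindering translation. Higher doses could bury a good inducer further.

So keep the doses and measure the native transcript by quantitative RT-PCR in three independent cultures. Each agent can hide a different share of induction, unnoticed by survival, solvent or promoterless controls, so choose by mRNA. Before returning to ONPG, incubate untreated LacZ extract with each agent for an hour, and treat a constitutive fusion too. Accept only doses at which the extract keeps its activity and the fusion's activity keeps pace with its lacZ mRNA.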